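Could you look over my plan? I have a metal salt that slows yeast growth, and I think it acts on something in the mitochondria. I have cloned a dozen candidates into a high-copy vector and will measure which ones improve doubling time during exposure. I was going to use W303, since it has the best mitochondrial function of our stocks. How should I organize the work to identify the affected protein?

Settle the strain before transforming the whole set. Healthy mitochondria may have capacity to spare, leaving extra target protein nothing to improve. With copper, additional ferredoxin helps BY4741, which has a faulty Hap1 respiratory regulator, yet gives no detectable help to W303.

1. Pilot your likeliest candidate in both strains. That precedent involves a single protein and metal, and your stressor may differ. Under superoxide stress, extra ferredoxin is actually harmful.
2. Screen in whichever background reveals protection. Do not weaken it by deleting antioxidant genes, since that can cancel the benefit or produce hypersensitivity.
3. Use minimal glucose medium and a dose that slows empty-vector cells substantially while allowing growth. Run treated and untreated cultures on three separate occasions.
4. Calculate ln(2)/doubling time, subtract the vector's rate, and divide the gain by fold overexpression from qRT-PCR.
5. Revisit important negatives using partially functional alleles at a barely inhibitory dose. This can work even in W303.
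6. Measure damage to each hit directly, because a target's pathway neighbors can also improve growth.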